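Ammonium acetate and sodium cyanoborohydride turn the ketones in river organic matter into amines that a mass spectrometer can pick out. A middling dose labels them best. Give five times that dose and much of the labelling disappears, for reasons that remain unknown.

Fly geneticists use warmth to switch on a gene that starts DNA replication in salivary glands. After 35 °C, the nuclei start nearly together. After the customary 37 °C they straggle, probably because they emerge unevenly from a shutdown of transcription. In each case, the very input that makes the method work impairs it when increased too far.

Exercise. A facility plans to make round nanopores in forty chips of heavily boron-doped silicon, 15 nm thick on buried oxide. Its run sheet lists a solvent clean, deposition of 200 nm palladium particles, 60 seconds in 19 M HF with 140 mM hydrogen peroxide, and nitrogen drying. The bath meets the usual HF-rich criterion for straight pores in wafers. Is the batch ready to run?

Solution. One input powers the process, and its level has never been compared with a lower one on this material. It could therefore lie on the falling side of an optimum. Peroxide stands where the labelling dose and the temperature stood, and roundness is the outcome at risk on all forty chips.

There is a closer warning too. For large gold particles on ultrathin silicon, an HF-rich bath is not enough. Roughly 150 mM peroxide produces sideways slits, probably because the oxide closes the downward route while oxidant is still abundant. Round pores require about 20 mM. Palladium and heavy doping may change this behaviour, so slits are a suspicion to test.

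Hold the batch. With full HF precautions, etch test chips at 140, 20 and 10 mM peroxide, all in 19 M HF. Water, 49% HF and 30% peroxide at 160:320:1 gives the middle bath. Examine SEM fields several micrometers across, and release the batch only with a bath that gives circular oxide undercuts and no slits.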